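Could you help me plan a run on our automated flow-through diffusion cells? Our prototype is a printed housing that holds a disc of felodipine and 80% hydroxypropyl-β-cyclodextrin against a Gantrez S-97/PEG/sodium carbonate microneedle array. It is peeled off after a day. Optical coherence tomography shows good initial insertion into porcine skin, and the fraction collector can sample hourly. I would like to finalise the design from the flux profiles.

Make intact removal your first decision. A disc this rich in cyclodextrin can cause that gel to lose its tips during a day's wear, and neither an initial scan nor a smooth flux curve rules this out. Support for the effect is qualitative, so check it in your own housing.

1. Prepare an alternative array. Cast an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dry it, and heat it at 130 °C for three hours. This gel is more likely to tolerate your disc.
2. Mount both materials for the whole day, in replicate, with real discs and with discs substituting glucose for cyclodextrin.
3. On dismantling, put the needles and skin under a microscope before cleaning either. Apparent drug plugs may be tips, so check the corresponding needles.
4. Record the percentage of each array's original needles that lack tips.
5. Replace any gel that breaks only with cyclodextrin. If the glucose cells also show breakage, investigate curing, swelling and handling.

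Then rank the intact designs by flux. Keep the cyclodextrin, since a poorly soluble drug may barely permeate without it.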